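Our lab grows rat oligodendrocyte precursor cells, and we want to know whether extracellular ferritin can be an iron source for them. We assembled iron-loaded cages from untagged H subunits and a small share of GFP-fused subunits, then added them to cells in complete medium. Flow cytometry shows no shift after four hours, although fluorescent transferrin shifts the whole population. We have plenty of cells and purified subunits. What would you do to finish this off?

I would test whether untagged ferritin relieves iron starvation, because the flat histogram cannot answer your question. Label per iron equals tags per particle divided by iron atoms per particle. Two GFPs on a cage holding 2,000 atoms would give 1:1,000, while mammalian transferrin carries only two atoms per labeled molecule. Useful amounts of ferritin iron could enter unseen. GFP could also interfere with binding, which a more sensitive detector would not overcome.

1. Prepare cells that need iron but can still endocytose. This matters most, since replete cells have no deficit to correct. Titrate a mild deferoxamine pretreatment, wash it out, and switch to low-iron medium without serum or transferrin. Check your supplements, which often contain transferrin.
2. Confirm that the cells remain viable, internalize fluorescent transferrin, and have raised Tfrc mRNA, a marker of iron shortage.
3. Give separate wells freshly desalted iron-loaded ferritin, the same amount of iron-free ferritin, heat-denatured loaded ferritin, or buffer. Include iron-saturated transferrin as a positive control.
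4. Test free iron using both iron-matched ferric ammonium citrate and the protein-free filtrate of ferritin incubated in cell-free medium. The filtrate reveals whether leakage could explain a response.
5. Measure Tfrc by qPCR in independent cultures, starting at 24 and 48 hours. Choose the duration at which transferrin and buffer separate clearly while the cells remain healthy.
6. Repeat with endocytosis impaired, checking viability again. Rescue through vesicles should weaken.

Ferritin is supported as a source if intact loaded cages lower Tfrc without transferrin and outperform empty cages, denatured protein, and filtrate. Iron salts can feed cultured cells directly, so if citrate works equally well, you must exclude leakage before crediting the cage.

This design is adapted from indirect evidence in flies, so pilot the controls in your cells. Success would not prove endocytosis of ferritin or its use by well-fed cells.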